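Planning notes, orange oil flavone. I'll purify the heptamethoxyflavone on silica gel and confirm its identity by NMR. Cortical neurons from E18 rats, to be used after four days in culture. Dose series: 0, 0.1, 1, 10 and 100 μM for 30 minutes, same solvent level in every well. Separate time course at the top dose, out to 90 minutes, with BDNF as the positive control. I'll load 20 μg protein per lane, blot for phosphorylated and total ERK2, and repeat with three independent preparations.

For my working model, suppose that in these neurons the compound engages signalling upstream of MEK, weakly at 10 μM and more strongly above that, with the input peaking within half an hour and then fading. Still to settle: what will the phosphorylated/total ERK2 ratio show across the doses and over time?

The compound first has to survive purification and reach the cells. A fully methylated flavone is stable on silica and has no free phenols to oxidise readily in medium. Related flavones could co-elute, but NMR should reveal any substantial amount. The more plausible loss comes on dilution, since 100 μM, about 43 μg/mL, is a high concentration for a lipophilic compound. Some may bind albumin or plastic, or precipitate. To flatten the dose response, however, these losses would have to hold the free concentration near that of the 10 μM wells. That is unlikely and would contradict the stronger input assumed. A look for crystals is sufficient.

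From there, MEK phosphorylates ERK2 and phosphatases reverse it within minutes, so the ratio should follow the input with little lag. Activated ERK2 partly enters the nucleus and could be left in a pellet, but whole-cell SDS lysis with phosphatase inhibitors recovers it with its phosphates intact. Total ERK2 should barely change in 90 minutes, and 20 μg is an ordinary load, with BDNF showing whether a rise is detectable.

The ratio at 30 minutes should therefore stay near vehicle at 0.1 and 1 μM, rise slightly at 10 μM, perhaps too little to resolve in three preparations, and rise clearly at 100 μM. At the top dose it should peak at roughly 10 to 30 minutes, then fall towards baseline over 60 to 90 minutes. BDNF should give a strong, probably larger, increase. The model does not fix the fold change or whether recovery is complete.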